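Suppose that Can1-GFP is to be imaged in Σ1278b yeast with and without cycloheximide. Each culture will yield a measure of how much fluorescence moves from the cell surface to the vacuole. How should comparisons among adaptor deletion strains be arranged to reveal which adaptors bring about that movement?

Fix the medium first, using ammonium and excluding arginine, lysine and histidine. The reason follows from how the signal forms.

Can1 travels to the vacuole after ubiquitylation, so deleting an adaptor protects it only when no other route does the same job. Arginine opens a mainly Art1-dependent route, and lysine and histidine may do so too, which rules out all three. On proline, limited evidence indicates that cycloheximide clears Can1 without Art1 or Bul1/2, so all the deletions could look alike. On substrate-free ammonium medium, the response of wild-type Can1 requires Bul1/2, and the deletions become informative.

Four strains then supply the comparison. The wild type defines the response, art1Δ tests Art1, bul1Δ bul2Δ tests the Bul pair, and the triple mutant tests for overlap. To follow existing protein, stop GAL1-driven expression with 3% glucose for one hour. Give 50 µg/mL cycloheximide for three hours and compare each strain with its untreated control.

Read protection confined to the two strains lacking Bul1/2 as dependence on those adaptors, and name the medium in that conclusion.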